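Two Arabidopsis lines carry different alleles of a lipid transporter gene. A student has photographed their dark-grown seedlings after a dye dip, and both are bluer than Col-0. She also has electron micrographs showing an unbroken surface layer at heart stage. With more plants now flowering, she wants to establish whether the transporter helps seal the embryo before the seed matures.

Start from what produces a blue seedling. Its surface was built in the seed and then stretched during germination. Either faulty construction or later failure could admit dye, so isolating construction requires testing embryos.

Next consider what produces a blue embryo. Normal cuticle looks continuous at heart stage, yet permeability only begins dropping around mid torpedo. The micrographs therefore cannot establish sealing, and young embryos stain whatever their genotype. The informative material is fully expanded but not yet dry. Locate that window with a stained Col-0 time course, collect siliques from flowers marked on one day, and verify that neither allele lags.

Injury also admits dye. Hence, dissect carefully, discard wounded embryos, and carry the others in baskets through one minute of 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20 and five generous tap-water rinses.

With age and damage controlled, extra staining points to defective construction. Compare its frequency and extent across many embryos, using undyed references and tallying malformed ones separately. The conclusion is visual, concerns one hydrophilic dye, and requires largely unstained Col-0.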